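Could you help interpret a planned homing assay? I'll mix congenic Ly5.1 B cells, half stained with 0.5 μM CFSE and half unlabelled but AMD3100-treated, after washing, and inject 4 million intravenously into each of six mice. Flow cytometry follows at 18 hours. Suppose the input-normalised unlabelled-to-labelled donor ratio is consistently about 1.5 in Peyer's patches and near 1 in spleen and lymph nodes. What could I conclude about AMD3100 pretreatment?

If this result misled you, the likeliest hidden step would be labelling, because CFSE and treatment are tied together and input normalisation cannot see damage that appears after injection. However, the dye would have to reduce Peyer's patch recovery by a third while sparing spleen and lymph nodes. At 0.5 μM, CFSE is usually well tolerated, and general toxicity would shift all three organs. A patch-specific dye effect is unlikely, though a dye swap would close that gap.

Counting is the other candidate, since host cells straying into the Ly5.1 gate would score as unlabelled donors, and patch preparations can be messy. They would need to number half as many as your labelled donors. That is unlikely with viability and doublet exclusion and clean congenic staining, and an uninjected mouse would reveal it. CFSE should remain bright at 18 hours because these cells will barely have divided.

You could also overread the timing. AMD3100 is reversible, so blockade may have faded well before harvest. An early effect can still leave a difference in numbers, but a single count combines entry, survival and exit.

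Provided both halves otherwise receive the same handling, you could reasonably conclude that AMD3100 pretreatment increases B-cell accumulation in Peyer's patches by about 50% at 18 hours, with no evident effect in spleen or lymph nodes. That is consistent with CXCR4 normally limiting accumulation there. Distinguishing increased entry from slower exit would take a short homing assay, around 90 minutes, and an entry-blockade chase.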